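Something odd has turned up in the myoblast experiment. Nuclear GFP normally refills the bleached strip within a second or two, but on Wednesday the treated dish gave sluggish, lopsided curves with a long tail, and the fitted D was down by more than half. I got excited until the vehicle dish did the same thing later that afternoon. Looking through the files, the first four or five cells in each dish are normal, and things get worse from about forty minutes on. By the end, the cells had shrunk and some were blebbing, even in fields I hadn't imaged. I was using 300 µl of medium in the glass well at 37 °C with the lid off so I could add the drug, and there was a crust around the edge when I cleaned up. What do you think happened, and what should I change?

Your medium almost certainly evaporated. The crust, shrinkage and damage in unimaged fields all point to rising osmolality, which crowds the nucleus and slows GFP. Shrinking cells also move, distorting the curves.

- Use about 2 ml if the dish allows, keep the lid on, and humidify the chamber.
- Add the drug as a prewarmed concentrate, lifting the lid briefly. If it must stay off, overlay with mineral oil, unless the drug is lipophilic.
- Supply 5% CO2 or add 20 to 25 mM HEPES, since open bicarbonate medium also turns alkaline.

To confirm, weigh a mock dish before and after an hour under Wednesday's conditions (1 mg lost is 1 µl). Set aside Wednesday's drug comparison, and repeat once vehicle cells hold a steady D for a whole session.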